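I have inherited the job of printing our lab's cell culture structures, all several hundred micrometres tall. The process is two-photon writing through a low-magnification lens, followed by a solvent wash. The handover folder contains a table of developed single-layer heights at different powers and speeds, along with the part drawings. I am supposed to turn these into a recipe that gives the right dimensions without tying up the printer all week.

My first thought is to pick a step s just under the layer height h and predict (N − 1)s + h for N layers. But that assumes the joints survive washing, and nothing in this folder tests a joint. If only each layer's centre is well cured, overlapping stacks could end up squat, twisted or gone.

I will use the table just to choose exposures that survive. The real step might be a fifth of what it implies, though I cannot assume that ratio transfers to our resin. My sweep therefore needs to reach below a tenth of the implied step.

I need blocks as tall as our parts, with step varied against power at several speeds, and with our usual line spacing, substrate and wash. Afterwards I will take side views, note damage, and plot the fraction of design height reached against step.

When a block fails, I will shrink the step first, since extra exposure is unlikely to hold it together. When one is whole but oversized, I will suspect overcuring. I want the largest consistently accurate step, with time savings coming from speed. Then I will image a real part on both sides of the wash.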